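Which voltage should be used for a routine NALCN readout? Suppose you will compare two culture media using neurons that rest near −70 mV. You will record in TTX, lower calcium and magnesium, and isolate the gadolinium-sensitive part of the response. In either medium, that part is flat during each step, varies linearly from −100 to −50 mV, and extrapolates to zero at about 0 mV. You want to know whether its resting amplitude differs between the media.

The straight line heading to zero at about 0 mV is the deciding detail. It is what an ohmic NALCN current should produce, and it holds in both media, so the ordinary measurement at rest is appropriate.

Trouble arises when the response reverses well below 0 mV or contains time-dependent outward current. Cultured mouse neocortical neurons show this at room temperature with both divalents lowered. Their response reverses near −60 mV, possibly because an outward current masks NALCN. One then estimates the resting current from the value at −100 mV, accepting assumptions that could push the answer either way. Your neurons show neither sign, so scaling would gain you nothing.

Proceed as follows:

1. Include 1 µM TTX throughout, so that voltage-gated sodium channels don't contribute to the low-divalent response.
2. Clamp at −70 mV and measure the steady current in normal and low divalents. Concentrations of 1.1 and 0.2 mM of each ion work, but keep to the solutions for which you know the response is linear.
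3. Repeat both measurements in 10 µM Gd³⁺.
4. For each cell, calculate [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)].
5. Follow seal stability through all four solutions. Leak through a weak seal grows in low Ca²⁺ and is blocked by Gd³⁺, so it can survive this subtraction.
6. Confirm that the response depends on NALCN by knockout or knockdown. A linear relation with the expected reversal is consistent with the channel but doesn't identify it.

If you later change the neuron type or recording solutions, inspect the voltage dependence again. For the present comparison, measure at −70 mV and compare the unscaled amplitudes between the two media.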